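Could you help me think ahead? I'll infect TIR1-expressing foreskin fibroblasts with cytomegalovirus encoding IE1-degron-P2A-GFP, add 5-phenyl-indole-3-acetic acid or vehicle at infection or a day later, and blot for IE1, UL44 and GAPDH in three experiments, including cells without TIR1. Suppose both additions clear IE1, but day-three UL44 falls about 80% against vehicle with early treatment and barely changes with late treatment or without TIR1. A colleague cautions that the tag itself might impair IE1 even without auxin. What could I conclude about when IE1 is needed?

The vehicle, early and late cultures all carry the same tagged virus, so any handicap from the tag is shared and cannot by itself create the timing difference. The 80% drop also indicates that tagged IE1 works, since destroying an inactive protein should cost little. The cells without TIR1 exclude an effect of the compound alone, and clearance after both additions excludes failed late depletion.

You could conclude that IE1 is needed during roughly the first day for normal UL44 accumulation, and that its continued presence is largely dispensable for day-three UL44 levels. That window includes however long IE1 takes to disappear after the late addition.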